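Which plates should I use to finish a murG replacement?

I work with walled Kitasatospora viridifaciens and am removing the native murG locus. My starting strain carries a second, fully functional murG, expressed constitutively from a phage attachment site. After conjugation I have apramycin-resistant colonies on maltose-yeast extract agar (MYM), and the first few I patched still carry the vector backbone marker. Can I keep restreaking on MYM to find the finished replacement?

Colonies with both markers arise when a single crossover inserts the whole plasmid, and a second crossover is needed to finish the replacement. The medium matters when that step removes the only murG, leaving the cell dependent on MglA. Such mutants should be recovered on high-sucrose LPMA, although they later grow on MYM. Your strain keeps making MurG from its second copy, so carry on with MYM. Restreak, pick apramycin-resistant colonies that have lost the backbone marker, and confirm them with primers specific to the native locus.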